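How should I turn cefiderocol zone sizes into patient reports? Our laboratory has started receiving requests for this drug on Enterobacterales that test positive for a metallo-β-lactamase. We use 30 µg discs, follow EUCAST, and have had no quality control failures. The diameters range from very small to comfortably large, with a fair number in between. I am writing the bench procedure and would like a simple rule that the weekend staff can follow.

Most people would first report large zones as susceptible and small ones as resistant, retesting only the area of technical uncertainty (ATU). In these organisms that can deny patients a useful drug, because even zones below the ATU are often falsely resistant. Likely reasons include near-breakpoint MICs, disc brand and the agar's iron availability, which affects uptake.

Give your staff this rule: release susceptible zones outside the ATU, and mark everything else "pending" until broth microdilution decides it.

Use iron-depleted, cation-adjusted Mueller-Hinton broth with 5 × 10⁵ CFU/mL, incubated in air at 35 ± 1°C for 18 ± 2 hours. The MIC is the first well showing only faint haze or a button under 1 mm. Report ≤2 mg/L as susceptible and higher values as resistant, subject to your current table. If most discs need confirming, start with broth instead.

Some isolates will prove truly resistant. Evidence across disc and agar brands is limited, so compare both methods on your own isolates before ever letting a small zone stand alone.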